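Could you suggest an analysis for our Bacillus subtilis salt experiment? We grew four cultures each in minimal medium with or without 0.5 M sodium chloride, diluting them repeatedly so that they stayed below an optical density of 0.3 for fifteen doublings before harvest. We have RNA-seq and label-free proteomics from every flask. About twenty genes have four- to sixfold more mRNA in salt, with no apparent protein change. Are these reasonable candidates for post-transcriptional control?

Extra mRNA without extra protein arises when each transcript yields less protein, when the protein is lost faster, or when cells still hold protein made under earlier conditions. That last cause matters within a doubling or two of a stationary inoculum, because an untreated overnight culture can induce the very genes that the treatment targets and pass their products on.

Your cells spent fifteen doublings in exponential growth in their test media. Only about one part in 33,000 of the harvested biomass dates from the inoculum, so even a large starting excess has vanished. Yes, these are reasonable candidates, and the standard analysis applies.

1. Check that replicates agree, normalize each data set, and match transcripts to proteins. Keep proteins quantified by at least two unique peptides in both conditions, without relying on imputed values.

2. Estimate the salt-to-control log2 fold change and its standard error for each transcript and protein.

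3. Subtract the RNA log ratio from the protein log ratio and test that difference, allowing for both measurements coming from the same flasks. Control the false discovery rate across all genes tested.

4. Inspect the protein confidence intervals. A narrow interval around zero supports an unchanged level, whereas a wide one tells you little.

5. Check where each protein resides. Bacillus secretes many proteins, and a cell pellet will miss any increase released into the medium.

6. Confirm the strongest candidates by RT-qPCR and targeted mass spectrometry or immunoblotting.

7. Separate the mechanisms. Fewer ribosome footprints per transcript in salt would point to reduced translation, while faster loss in a pulse-chase experiment would point to degradation.

Report the confirmed genes as showing evidence of post-transcriptional control, and describe the dilution schedule in your methods. You have no need to profile the starter cultures or grow the cells for longer.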